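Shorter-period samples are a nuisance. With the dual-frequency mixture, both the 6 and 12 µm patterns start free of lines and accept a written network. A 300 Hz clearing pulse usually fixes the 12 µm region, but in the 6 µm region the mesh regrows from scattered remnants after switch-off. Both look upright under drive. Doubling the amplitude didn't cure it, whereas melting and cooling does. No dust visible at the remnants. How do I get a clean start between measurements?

Try sweeping down through the crossover frequency before your 300 Hz hold. Low-frequency drive stands the bulk upright, but a thin layer at each wall still follows the pattern and can hide seeds of the mesh, so more voltage is no dependable cure. Near crossover, strong director fluctuations can break up the lines.

Find the crossover at your working temperature, where the field's aligning effect reverses. Sweep from well above it to below at constant, moderate amplitude, for example 5 to 1 kHz at 8 Vrms for a 1.7 kHz crossover. Bracket it generously, since heating raises it. Allow tens of seconds and watch for breakup, then hold at 300 Hz until the region is upright and free of lines, and switch off. The best speed needs finding by trial, so slow the sweep or raise the voltage a little if lines survive.

If remnants persist, try holding ten to a hundred times longer and ramping down over several seconds to avoid backflow, or pausing at a voltage where the lines are just visible and shrinking. Working a few degrees below the clearing point also helps lines unpin, but find the crossover again there.

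The other candidate is flaws in the alignment pattern, which needn't be visible and matter more at short periods. Photograph the remnants over several write and clear cycles, melting between each. Seeds that move around point to trapped defects, so keep tuning the sweep. Seeds that return to the same spots point to the surface, so use another area or remake the pattern with better focus and exposure.

Whichever reset you choose, wait at zero field for several times the usual regrowth time and take a reference image before each measurement. Look without polarizers too, since crossed ones can hide lines in fine patterns. A few domain boundaries may remain, but patches of mesh mean the reset failed.

If an afternoon of tuning doesn't pass that test repeatedly, stay with melting. Go about 5 °C above the clearing point for a minute or two with the field off, cool through the transition at around 1 °C per minute, and let the temperature settle before writing. A small heater on a programmed cycle makes this much less tedious.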